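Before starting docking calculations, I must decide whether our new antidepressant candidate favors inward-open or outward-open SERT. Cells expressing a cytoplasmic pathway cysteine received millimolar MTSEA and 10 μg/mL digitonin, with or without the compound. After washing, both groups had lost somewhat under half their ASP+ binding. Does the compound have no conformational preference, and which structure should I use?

These data cannot choose a structure. If permeabilization is insufficient, MTSEA delivery can limit modification in both groups and obscure a conformational difference, even at millimolar concentrations.

Settle access first, without compound. Test five-minute exposures to 1 μM through 5 mM MTSEA across digitonin doses extending from zero past 25 μg/mL. Wash, then normalize membrane binding to the corresponding detergent-only sample. Fix digitonin at the least amount that yields maximal inhibition while preserving specific binding in that sample. Make sure the cysteine-lacking parent reacts negligibly by comparison.

Next, collect full MTSEA curves with vehicle and with your compound, present only during modification. Wash everything into the same assay buffer. Convert each molar IC50 to a rate using k = ln(2)/(300 s × IC50). Include fluoxetine, which should slow modification, and serotonin with NaCl, which should speed it. Expect modest shifts, around twofold, although your position may differ.

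Faster modification with your candidate would support an inward-open model. Slower modification suggests a closed cytoplasmic pathway, consistent with an outward-open or occluded model.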